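# Choosing TUNEL conditions for imaging individual DNA breaks

In fixed, pre-extracted cultured human cells labelled with terminal transferase (TdT) and a bulky dye-dUTP for localization microscopy, more natural dNTPs or a shorter incubation reportedly gives fewer TUNEL signals than 10 µM dNTPs for 12 hours. The size of the drop is unknown. It is tempting to read more signals as more breaks detected, but choosing conditions by total count could mean counting background as damage.

One unproven possibility is that TdT adds natural nucleotides much faster than the dye nucleotide, leaving some breaks with dark tails. Alternatively, a long, dye-rich reaction could label things other than double-strand breaks, such as nicks or the 3′ ends at replication forks.

By default, start with this recipe, which is workable but not known to be better than others. After fixation and permeabilization, combine 94 µL reaction buffer with 4 µL TdT, both from the Click-iT TUNEL kit, and add AF568-5-dUTP to 50 µM and dNTPs to 10 µM. Whether that means each dNTP or the total is unclear, so start with the total. Incubate on the coverslip for 12 hours at 37 °C in high humidity. Always label untreated cells alongside.

In at least one human cancer cell line, this recipe responds to real breaks. Even in untreated S-phase cells, TUNEL overlaps newly made DNA more often than chance, which could reflect natural breaks or off-target labelling. After one hour of 100 nM camptothecin, that overlap rises to more than three times chance. Overlap with the break-binding proteins Ku and MRE11 rises after one hour of 200 ng/mL neocarzinostatin, but not detectably after forks are stalled with 1 mM hydroxyurea for four hours. Whether every break gives a signal is unknown.

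Before committing to overnight reactions, or if you use other dyes or cells, run a check. Label damaged and untreated coverslips with the recipe, with a one-hour incubation instead, and with 100 µM dNTPs instead. Include a no-TdT control for each incubation time, and count clusters per nucleus with identical thresholds. If the recipe gives clearly the largest damaged-minus-untreated difference and its no-TdT count is low, keep it. Otherwise, take the condition with the largest difference and a low no-TdT count, preferring the quicker in a tie.

Damage can also add nicks, so co-stain Ku if you need double-strand breaks specifically. Choose conditions by the signal that damage adds, and report results relative to untreated cells rather than as absolute numbers of breaks.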